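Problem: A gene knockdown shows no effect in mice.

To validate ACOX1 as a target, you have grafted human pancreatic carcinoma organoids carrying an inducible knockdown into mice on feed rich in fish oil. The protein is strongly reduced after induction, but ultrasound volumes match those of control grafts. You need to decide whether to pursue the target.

Possible cause: On this diet, ACOX1 inhibition can deplete cancer cells without shrinkage, apparently leaving fluid, necrosis and possibly stroma behind. Evidence is sparse, so check whether knockdown behaves likewise.

Remedy: Halve, drain and weigh the grafts. Stain complete cross-sections for pan-keratin and nuclei, mapping necrosis with H&E. Working blind across each entire section, measure the share of all tissue occupied by non-necrotic, keratin-positive cells with intact nuclei. Multiply by drained weight and compare with controls. Let this result guide your decision, with volume and weight secondary.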